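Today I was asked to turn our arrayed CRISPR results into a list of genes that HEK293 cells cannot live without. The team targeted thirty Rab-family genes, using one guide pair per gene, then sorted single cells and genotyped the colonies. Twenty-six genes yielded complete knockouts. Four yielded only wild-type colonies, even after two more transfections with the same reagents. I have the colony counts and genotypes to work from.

I cannot list those four yet. Ineffective guides would give this result every time, however often we transfected. Among overlapping paralogues, such failures may outnumber lethal knockouts. If essential genes always fail, P(essential | failure) = p / [p + (1 − p)f], where p is the essential fraction and f is our failure rate on dispensable targets, which I need to look up. Supposing p = 0.05 and f = 0.1, I get only a third. I will mark all four undetermined until a verified knockout grows or verified conditional inactivation stops proliferation.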